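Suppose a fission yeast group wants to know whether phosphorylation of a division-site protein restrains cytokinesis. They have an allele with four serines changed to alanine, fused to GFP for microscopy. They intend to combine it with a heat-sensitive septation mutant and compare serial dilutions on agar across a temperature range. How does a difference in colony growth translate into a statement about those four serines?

Start with what a spot measures, which is the growth of a whole genotype. The double mutant differs from the septation mutant by the alanines, the GFP and any unnoticed variants inherited in the cross. Its growth reflects all three and their interactions, so that comparison cannot isolate the alanines.

The extra differences cannot be assumed small. In W303 budding yeast, untagged net1-6cdk suppresses several mitotic exit mutants, while a tagged version reportedly worsens some. Whether the tag or a hidden strain difference explains this is unsettled, and a similar reversal in fission yeast is not established.

It follows that the group must remove the extra differences. They should put only the four substitutions at the native locus, in the septation mutant's background, sequence the allele and cross it. Next they should spot single mutants beside untagged and GFP doubles of that background, at temperatures allowing either rescue or worsening. Matching doubles show that GFP isn't deciding the interaction. Differing doubles call for GFP-tagged wild type and independent isolates. The claim about the serines should rest on the untagged double.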